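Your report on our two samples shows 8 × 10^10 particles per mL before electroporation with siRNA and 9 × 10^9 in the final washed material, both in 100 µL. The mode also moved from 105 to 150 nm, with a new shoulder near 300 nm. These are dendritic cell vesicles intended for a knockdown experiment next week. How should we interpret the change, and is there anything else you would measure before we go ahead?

You recovered about 11% of the particle count, and the larger sizes suggest aggregation or fusion. Washing probably explains much of the loss, especially if you pelleted this small prep, while clumping lowers the count further. Electroporation can also precipitate siRNA into particles that sizing cannot distinguish from vesicles.

Before proceeding, I'd put siRNA alone, vesicles alone and an unpulsed mixture through the same workflow, sizing before and after washing to locate the change. Measure retained siRNA by RiboGreen after lysis, following RNase treatment with and without detergent. Substantial signal in the siRNA-only sample indicates precipitate, which about 1 mM EDTA during electroporation can reduce. If washing is responsible, try size exclusion and check recovery. If you don't need the loaded dose and the cells tolerate the buffer, you could instead pilot the unwashed mixture against the same total siRNA electroporated alone.

Go ahead if retained siRNA clearly exceeds those controls, and include scrambled siRNA. You have only 9 × 10^8 particles in total, so check that covers your doses.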